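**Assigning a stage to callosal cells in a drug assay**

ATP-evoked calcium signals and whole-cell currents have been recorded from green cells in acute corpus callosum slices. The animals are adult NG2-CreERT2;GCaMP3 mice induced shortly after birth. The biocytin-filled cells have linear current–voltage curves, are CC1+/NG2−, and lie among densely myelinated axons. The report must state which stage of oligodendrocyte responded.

**Likely stage.** These cells are probably differentiating. GCaMP3 becomes harder to see as oligodendrocytes mature, which favors younger cells even in adult tissue. Their electrical profile and markers are shared by premyelinating and myelinating stages.

**Procedure.**

1. Stain for myelin basic protein (MBP), allowing four nights in primary antibody with 1% Triton.
2. Confirm that myelin is labeled at the depth of each fill before scoring it negative.
3. Examine optical sections about 0.3 µm apart. In dense white matter, projections readily make bare branches look MBP+.
4. Score a cell as myelinating only when its filled processes run into MBP+ sheaths.

**Reporting.** Without that evidence, attribute the responses to differentiating, putatively premyelinating oligodendrocytes, and say that live fluorescence guided selection. Do not extend the drug result to myelinating cells.

**Verification.** The loss of brightness rests on limited cortical observations, so check it in the callosum. Amplify fixed sections with anti-GFP. Sheath-bearing cells that emerge only after amplification suggest that the assay skipped them.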